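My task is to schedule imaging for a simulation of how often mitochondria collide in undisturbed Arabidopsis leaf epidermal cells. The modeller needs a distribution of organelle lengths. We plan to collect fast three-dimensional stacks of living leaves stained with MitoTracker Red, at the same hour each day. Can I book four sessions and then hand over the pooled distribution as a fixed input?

Single optical sections would cut tilted organelles short, but we are taking whole stacks. I am less comfortable that a model of untouched cells will rest entirely on labelled ones. A label can reshape a living structure, and everything calculated downstream inherits the change. A genetic line for marking fly neurons can apparently shorten their branches, possibly by harming them, so that their connections would be underestimated. Our dye could err in the opposite direction, giving the simulation oversized objects and probably too many collisions.

That direction is a particular fact about MitoTracker Red, which can make Arabidopsis mitochondria appear larger and longer than fluorescent protein markers do. The mechanism is unproven, and I have no general correction factor, so four concordant sessions would settle nothing. I will book the sessions for when unstained matrix-reporter plants are ready, keep their light history constant, and add one with an outer membrane reporter. Any dye values supplied meanwhile will be marked as lengths of stained mitochondria that may overestimate native length.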